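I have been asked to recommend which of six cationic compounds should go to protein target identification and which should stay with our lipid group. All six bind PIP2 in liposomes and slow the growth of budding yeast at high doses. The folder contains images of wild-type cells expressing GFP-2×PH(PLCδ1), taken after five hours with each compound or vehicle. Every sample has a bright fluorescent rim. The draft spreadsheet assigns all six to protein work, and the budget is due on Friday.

Before I assign anything, would these images look different if a compound did bind PIP2 in cells? Possibly not. At normal PIP2 levels, this probe can stay put through hours of exposure to an active binder, probably because it outcompetes the compound. I need to lower PIP2 partway and ask again.

For imaging, I will use galactose-inducible myristoylated PI3K p110α, which converts PIP2 to PIP3, alongside a kinase-dead control. The CAAX version would leave too little labeling to lose. If any compound is an aminoglycoside, I must avoid kanMX strains.

I will grow the reporter strains in raffinose, then add 2% galactose for five hours, with or without compound. The essential check is that active enzyme alone gives intermediate labeling. Otherwise, I adjust induction.

A pilot in that strain will set sample sizes, with over 100 cells per group in each of at least three experiments. For each strain, I subtract the treated percentage of rim-labeled cells from the untreated percentage. Sequestration predicts a larger drop with active enzyme. Membrane spots get their own column, since they do not establish PIP2 specificity.

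I also want evidence without the probe. I will spot dilutions on glucose and galactose at tolerated doses, comparing soluble p110α, which is harmless alone, with kinase-dead, and PLC1 overexpression with empty vector. Comparisons stay within one medium, because galactose can alter toxicity. A binder should preferentially inhibit the PIP2-consuming strains, while Congo red should not. Reduced Ypk1 T662 phosphorylation after two hours of 2 µM myriocin would add indirect support.

On Friday I will list all six as unassigned and request these experiments. Compounds with concordant positive results will stay with the lipid group for total PIP2 measurement, to separate sequestration from depletion. This approach rests on neomycin alone, so I will run it alongside and treat negatives cautiously.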